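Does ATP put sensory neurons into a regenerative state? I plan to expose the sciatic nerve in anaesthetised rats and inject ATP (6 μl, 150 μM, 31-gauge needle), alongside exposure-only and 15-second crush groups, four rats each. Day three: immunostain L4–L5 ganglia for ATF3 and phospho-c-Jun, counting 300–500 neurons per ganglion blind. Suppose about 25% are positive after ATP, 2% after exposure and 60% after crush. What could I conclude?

The obvious reading is that ATP switches on a regeneration-associated programme in about a quarter of sensory neurons, well above the 2% after exposure and short of the 60% after crush. Blind counting of hundreds of neurons would make so large a difference credible, provided it is consistent across the four rats in each group.

However, ATF3 and phospho-c-Jun are also standard markers of axonal injury, and only the ATP group has a needle and fluid put into the nerve. Could that alone produce 25%? A 31-gauge needle is about 0.26 mm wide, against roughly 1 to 1.5 mm for a rat sciatic nerve. Six microlitres is comparable to the volume of several millimetres of that nerve, so the injection can stretch and compress axons beyond those the needle cuts. Injured neurons would express both markers strongly on day three.

Crush interrupts essentially all the sciatic axons and gives 60%, so injury alone would need to affect roughly two fifths of them to explain the whole response. A careful injection may damage far fewer, but a poor one could do that much, and even lesser damage would account for a substantial share. It pushes in the same direction as the proposed ATP effect, and the exposure-only rats do not share it.

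The design needs a vehicle-injected group matched for needle, volume, rate, site, pH and osmolarity, with the surgeon blinded. Vehicle near 2% against ATP at 25% would support an effect of ATP, whereas similar values would point to the injection. Calling the state regenerative would then require increased growth, such as longer neurites from cultured ganglion neurons.

As planned, the experiment shows only that injecting ATP solution induces injury-associated markers. It cannot establish that ATP is the cause.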